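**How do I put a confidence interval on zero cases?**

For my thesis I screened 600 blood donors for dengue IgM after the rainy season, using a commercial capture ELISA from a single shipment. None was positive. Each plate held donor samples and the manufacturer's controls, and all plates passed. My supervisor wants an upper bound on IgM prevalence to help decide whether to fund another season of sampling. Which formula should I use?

The usual first choice is the rule of three, which gives a 95% upper bound of about 3/600, or 0.5%. However, that bounds apparent prevalence. Ignoring false positives, apparent prevalence equals true prevalence times sensitivity, and you have not yet shown that your sensitivity exceeds zero.

Manufacturers' positive and cutoff controls can be biotinylated IgM, which generates signal even with dead antigen or detection antibody. One product is known to have behaved this way, though how many others do is unclear. Omit those two reagents and see whether your controls still develop colour.

Before calculating anything, check the shipment against 8 to 10 known sera, including negatives and weak and strong positives. Then retest the donors with an independently confirmed, weak dengue IgM-positive serum and a negative serum in each run. Count only runs where both read correctly.

If you still find none, the bound is roughly 3/(600 × sensitivity), assuming independent donors. Take sensitivity from a larger validation panel and allow for its uncertainty. The funding decision should wait until then.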